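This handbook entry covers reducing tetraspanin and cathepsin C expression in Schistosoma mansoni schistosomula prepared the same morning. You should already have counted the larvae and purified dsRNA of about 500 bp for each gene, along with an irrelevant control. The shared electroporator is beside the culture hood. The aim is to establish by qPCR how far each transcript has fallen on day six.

1. Plate about 400 unpulsed larvae in 1 ml of Basch Medium 169 with 5% serum, which supports good survival.
2. Add 30 µg of dsRNA and leave it for six days. Sustained exposure, probably through ingestion, typically lowers both gut and tegument transcripts by over 75%.
3. Do not substitute a pulse and wash. That achieves about 50% for tegument targets such as tetraspanin, and 0–15% for gut targets such as cathepsin C.
4. Pilot both genes against the irrelevant control, because soaking has not performed equally well in every laboratory.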